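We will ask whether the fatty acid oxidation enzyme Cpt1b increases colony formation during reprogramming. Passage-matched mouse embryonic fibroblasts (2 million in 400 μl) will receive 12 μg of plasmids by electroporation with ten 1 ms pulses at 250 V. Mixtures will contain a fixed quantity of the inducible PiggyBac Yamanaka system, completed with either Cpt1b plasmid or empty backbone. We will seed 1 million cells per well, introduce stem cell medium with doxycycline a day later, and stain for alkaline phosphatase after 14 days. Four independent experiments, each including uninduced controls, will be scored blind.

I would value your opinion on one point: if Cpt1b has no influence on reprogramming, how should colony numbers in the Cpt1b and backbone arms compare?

I start with the DNA in the cuvette. Both arms contain the same amount of reprogramming system and the same total DNA, so uptake and survival should be similar. Individual electroporations will vary, but that creates scatter across the four experiments. To mimic a Cpt1b effect, delivery would have to favour one mixture consistently, and I see little reason for a substantial bias with matched cells and pulses.

Inside the cells, most plasmid is degraded or diluted, while a small fraction of the Yamanaka cassettes integrates. The smaller empty backbone supplies more molecules per microgram, which could compete for transposase if it carries PiggyBac ends. However, the matching Cpt1b vector would then compete too, leaving what is probably a modest difference.

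Surviving cells then attach, receive doxycycline and form colonies. Dead cells wash away, and cells without integrated factors remain as background. Alkaline phosphatase also stains some incompletely reprogrammed colonies, but none of these steps should favour either arm if Cpt1b is inert.

I would therefore expect approximately equal colony numbers, with a Cpt1b-to-backbone ratio scattered around one and essentially no colonies without doxycycline.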